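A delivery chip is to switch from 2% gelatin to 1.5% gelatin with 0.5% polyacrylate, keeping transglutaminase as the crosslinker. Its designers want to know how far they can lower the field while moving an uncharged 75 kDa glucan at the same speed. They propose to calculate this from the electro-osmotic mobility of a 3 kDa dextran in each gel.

Measure with a dextran near 75 kDa. Drift equals μE, so μ = (v_on − v_off)/E, assuming field-off motion captures diffusion. Equal drift then requires E_blend = E_gelatin/Q, where Q = μ_blend/μ_gelatin, assuming the glucan moves like its tracer.

Relative to 3 kDa dextran, 70 kDa dextran has roughly 0.5 times the mobility in gelatin and 1.5 times in the blend. Hence Q_large ≈ (1.5/0.5)Q_small = 3Q_small.

That factor is not consistent across labs, so check it by running both sizes in parallel. Set the field from your measured Q_large.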